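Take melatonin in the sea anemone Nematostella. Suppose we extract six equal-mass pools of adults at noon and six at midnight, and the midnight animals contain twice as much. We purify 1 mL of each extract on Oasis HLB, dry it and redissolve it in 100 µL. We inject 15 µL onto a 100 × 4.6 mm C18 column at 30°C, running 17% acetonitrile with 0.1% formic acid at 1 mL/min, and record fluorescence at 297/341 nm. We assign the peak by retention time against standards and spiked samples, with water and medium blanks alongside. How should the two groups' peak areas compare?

Peak area follows the amount of melatonin injected, provided that recovery and detector response are alike in both groups. Melatonin is a neutral, moderately hydrophobic indole that HLB retains well. Reducing 1 mL to 100 µL concentrates it tenfold, so each injection represents 150 µL of extract before losses. Equal masses of the same tissue should suffer similar proportional losses, which cancel in the ratio, and fluorescence is linear at trace concentrations.

The main concern is a tissue compound eluting with melatonin. Water and medium blanks would not reveal it, and spiking would not expose an exact overlap. A constant contaminant giving as much signal as the noon melatonin would reduce a twofold difference to 1.5-fold, whereas one giving a tenth as much would leave it at about 1.9-fold.

To matter, then, the compound must survive the cleanup, closely match melatonin's retention and rival its fluorescence at 297/341 nm. The obvious candidates are tryptophan, serotonin and related amines, but these are polar or positively charged in formic acid and should elute well ahead of melatonin in 17% acetonitrile. N-acetylserotonin also runs earlier, while flavins and most pigments respond at quite different wavelengths. An unknown indole remains possible, but nothing given points to one large enough to dominate this well-retained peak. Mass spectrometry would strengthen a formal identification without being needed to make the prediction.

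The midnight pools should give about twice the mean peak area of the noon pools, at the same retention time, with some scatter from biological variation and recovery. Spiking should enlarge that same peak without adding a shoulder, and the blanks should show nothing appreciable there.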